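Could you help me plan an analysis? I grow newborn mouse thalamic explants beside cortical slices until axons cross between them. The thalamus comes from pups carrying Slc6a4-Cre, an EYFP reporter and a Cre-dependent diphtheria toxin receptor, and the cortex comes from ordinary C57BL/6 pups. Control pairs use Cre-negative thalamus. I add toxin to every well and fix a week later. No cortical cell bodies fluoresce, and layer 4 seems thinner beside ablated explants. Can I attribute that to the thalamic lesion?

Yes, provided the counts support your impression. In an intact animal from this cross, I would distrust a cortex that looked negative at fixation. A driver can label cortical cells faintly at dosing, leaving them open to killing, and show nothing there a week later. Your slices, however, come from wild-type pups. They carry no receptor transgene at any age, so you need no earlier reporter map or daily death series to clear them.

I would proceed in the standard way.

1. Verify that the Cre-positive explants lost neurons and that the control explants stayed healthy.
2. Stain the slices with layer markers and count them blind, in strips of constant width at matched distances from the explant. Thickness alone can change as slices flatten.
3. Express each layer as 100 × count beside ablated thalamus / count beside control thalamus. Both groups saw toxin, which covers nonspecific toxicity.
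4. Use independent culture preparations as your replicates.

A consistent layer 4 deficit is then a consequence of destroying the thalamic tissue, whether through lost input or something the dying explant releases.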